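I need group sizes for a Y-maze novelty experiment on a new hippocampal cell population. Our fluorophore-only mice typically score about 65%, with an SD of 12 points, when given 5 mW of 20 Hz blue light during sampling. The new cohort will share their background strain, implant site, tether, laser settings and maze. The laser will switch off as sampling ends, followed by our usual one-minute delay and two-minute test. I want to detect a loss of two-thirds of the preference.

An old control mean becomes unsafe when light moves into the delay and test. Under that timing, even opsin-free mice can sink to chance, possibly because flashes distract them while exploration is being scored. Your laser stops at the end of sampling, just as it did for your existing controls. Their baseline applies, and you can do an ordinary power calculation.

1. Keep the same score. Divide novel-arm time by the total time in the novel and familiar goal arms, so that chance is 50%.

2. Work out the difference you want to detect. Controls sit 15 points above chance. Removing two-thirds of that gives D = 10 points, which would put opsin mice at 55%.

3. Calculate the group size. For 80% power at a two-sided 5% level, n is about 16 × SD²/D². Here that is 16 × 144/100, which rounds up to 24 mice per group.

4. Allow for exclusions. If you normally lose about a tenth of your animals to missed injections or loose implants, prepare 27 per group. Set the exclusion rules beforehand.

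5. Run concurrent controls. Assign the opsin and fluorophore-only viruses at random, give both groups identical handling and light, counterbalance which arm is novel, and score blind. The historical mean serves only for planning.

6. Analyse in order. First test the new controls against 50% to confirm that the task worked. Then compare the groups and report the difference with its confidence interval. Check sample-phase exploration too, since mice that explore less have less opportunity to learn.

You do not need an extra lighting pilot or a lowered baseline. If controls show their usual preference and opsin mice score lower despite similar sampling, the result supports an effect on encoding.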